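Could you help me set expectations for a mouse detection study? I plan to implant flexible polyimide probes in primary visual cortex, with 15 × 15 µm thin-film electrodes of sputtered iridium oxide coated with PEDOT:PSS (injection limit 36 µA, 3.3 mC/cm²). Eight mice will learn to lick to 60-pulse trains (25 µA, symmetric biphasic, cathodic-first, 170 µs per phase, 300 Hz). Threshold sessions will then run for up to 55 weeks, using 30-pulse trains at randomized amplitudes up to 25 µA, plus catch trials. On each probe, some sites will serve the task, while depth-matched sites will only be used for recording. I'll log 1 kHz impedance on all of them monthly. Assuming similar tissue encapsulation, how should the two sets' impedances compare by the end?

Let's start with the charge. At 25 µA for 170 µs we deliver 4.25 nC per phase over 225 µm², or about 1.9 mC/cm². That is roughly 60 to 70% of the stated limit, depending on whether we use the charge or the current figure.

Could repeated pulses leave residual charge and drive electrolysis? Conventional biphasic stimulation grew up on bulk platinum, and it relies on reversible charge storage, recovery between pulses and enough metal to tolerate slight losses. Our density would be far too high for platinum, and a thin film has little material to spare. However, iridium oxide and PEDOT:PSS store charge reversibly throughout their volume, and the rough oxide anchors the polymer well. Our pulses are balanced, each is followed by about 3 ms of rest, and trains last only 0.1 to 0.2 seconds. For damage to accumulate, we would need to push the potential outside the water window repeatedly, which is unlikely with such short trains and seconds of recovery.

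We should also allow that injection limits measured in saline shrink in tissue, so the margin at 25 µA may be slim. Still, most of the year's trials will use lower currents, and a few hundred trains per session amounts to only seconds to a minute of pulsing. A voltage transient recorded at the top current would show us the actual margin.

Finally, pulsing can briefly lower impedance by conditioning the coating or disturbing adsorbed protein. That mostly relaxes, so we should take the monthly readings before stimulating.

With similar encapsulation, we should expect the two sets to end with similar 1 kHz impedances. Both will probably rise over the first weeks and then plateau or drift together. An occasional site may fail in either group, but we should not expect a systematic penalty on the task sites.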